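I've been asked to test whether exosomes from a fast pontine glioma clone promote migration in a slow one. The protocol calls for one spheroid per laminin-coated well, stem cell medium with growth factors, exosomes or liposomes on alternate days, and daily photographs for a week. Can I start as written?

My control is defined by what I don't add, which says nothing about what's there. If the background is enough to act, both groups are effectively treated. I'm reminded of the human channel TRPM2, which stays inactivated in a nominally calcium-free wash, probably held by traces of calcium, yet partly recovers with a stronger chelator.

My background is the slow clone's own exosomes, plus the growth factors. These could saturate migration, and I'd dismiss active donor exosomes.

So I'll rewrite the protocol to suppress secretion and then add exosomes back. First I need a GW4869 dose, perhaps 10–20 µM, that cuts release per cell without harming viability over the week. Then I'll run liposomes and exosomes (10 µg/mL), each with continuous inhibitor or matched DMSO. My primary comparison will be between the two inhibited groups.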